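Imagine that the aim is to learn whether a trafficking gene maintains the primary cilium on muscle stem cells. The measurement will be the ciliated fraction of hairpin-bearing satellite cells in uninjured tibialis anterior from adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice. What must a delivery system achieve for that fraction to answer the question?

The fraction is ciliated labeled cells divided by all labeled cells, so delivery need only supply a countable sample. Tail-vein RCAS supplies one here through TVA, despite preferring dividing cells. Those cells aren't necessarily quiescent when infected, however, and labs' outcomes conflict. It follows that you should dose a few mice with and without TVA using titered control virus, keep EdU present throughout and several days longer, and count labeled Pax7+ cells at three weeks. Adopt RCAS if labeling is scorable, TVA-dependent and mainly EdU-free. Otherwise, use a conditional knockout.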